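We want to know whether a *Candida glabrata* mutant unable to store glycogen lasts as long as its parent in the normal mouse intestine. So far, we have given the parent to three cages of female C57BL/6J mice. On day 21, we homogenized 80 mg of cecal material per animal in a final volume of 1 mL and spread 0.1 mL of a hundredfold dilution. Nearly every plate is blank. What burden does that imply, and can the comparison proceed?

Recording zero would confuse an insensitive plate with an empty gut. Following the cells from mouse to agar shows why.

1. A sample of m grams at burden B contains Bm colony-forming units (CFU).
2. Homogenizing to volume V and diluting by a factor D gives a concentration of Bm/(VD).
3. Spreading volume v yields, on average, N = Bmv/(VD) colonies. Therefore B = NDV/(vm).
4. Setting N to one gives the detection limit. Ours is 100 × 1/(0.1 × 0.08), or 12,500 CFU/g.
5. Untreated mice that remain colonized carry roughly 10³ CFU/g in the cecum, so our plates would usually miss them. Undiluted homogenate lowers the limit to 125 CFU/g and should give about eight colonies. Less buffer or more plates lowers the limit further.

This calculation cannot tell us that the yeast was present. Three-week carriage after 10⁸ cells has support from just one facility. In other hands, comparable doses can become undetectable in 2–6 days, and 5 × 10⁶ cells can be largely lost by day 14. Because the difference is unexplained, we must establish persistence locally.

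6. Pilot the parent in several filter-top cages of acclimated, eight-week-old females. Provide chow and plain water, without antibiotics or immunosuppression. Gavage 10⁸ cells once, giving separately housed controls buffered saline.
7. Culture weighed stool on days 1, 3, 7, 10, 14, 17 and 21, and cecum on day 21, including undiluted homogenate on chromogenic Candida agar. Early colonies may be inoculum in transit.
8. Proceed if most mice plateau and finish positive while controls remain negative. Report the fraction positive beside log CFU/g, since a mutant may fail by clearing.
9. If the pilot fails, examine inoculum viability and the detection limit. Genuine clearance may justify ampicillin at 1 mg/mL in drinking water, but that alters the microbiota and could conceal the mutant's defect.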